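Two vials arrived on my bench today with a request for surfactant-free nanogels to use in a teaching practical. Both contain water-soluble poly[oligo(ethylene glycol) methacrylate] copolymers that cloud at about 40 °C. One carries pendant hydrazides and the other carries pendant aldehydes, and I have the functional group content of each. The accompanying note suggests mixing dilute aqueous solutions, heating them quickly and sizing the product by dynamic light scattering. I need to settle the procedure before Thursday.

My first question is whether the reacting groups will be in the same place once the chains collapse. That becomes a concern when an acrylate-bearing polymer depends on a small dithiol and an amine catalyst. Chains collapsing from water probably leave those molecules largely outside, so the aggregates can dissolve again on cooling. For that chemistry I would drip everything together from tetrahydrofuran into hot water.

Here, however, both reactive groups are attached to polymers, and the two polymers collapse at about the same temperature. Aggregation itself brings hydrazide and aldehyde together. There is no small crosslinker to be left behind, so I will heat in water as suggested.

1. I will dissolve each polymer separately in cold deionized water, starting at about 0.5 mg/mL. I will leave out salt, which tends to enlarge the aggregates.
2. I will match the groups one to one. The mass of aldehyde polymer equals the mass of hydrazide polymer multiplied by its hydrazide content per gram, divided by the aldehyde content per gram.
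3. I will make the solutions mildly acidic, around pH 5 to 6, to favor hydrazone formation, and mix them cold just before use.
4. I will heat the mixture rapidly to 70 °C with stirring and hold it for two hours as a first attempt.
5. I will record diameter and scattering intensity while hot, at 20 °C and after reheating.

Crosslinked particles should swell in the cold, keep scattering above background and shrink again when warmed. If they disappear, I will recheck the group contents, pH and reaction time. If they are too large, I will lower the polymer concentration. These conditions may need ordinary tuning, but nothing here calls for an organic solvent. I can make the first batch tomorrow.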